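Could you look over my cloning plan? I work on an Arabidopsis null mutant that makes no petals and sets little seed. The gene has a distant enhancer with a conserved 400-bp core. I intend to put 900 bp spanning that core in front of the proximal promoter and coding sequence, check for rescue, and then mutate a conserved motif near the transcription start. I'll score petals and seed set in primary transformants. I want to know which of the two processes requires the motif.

Most people would do just that: confirm rescue with the compact construct, mutate the motif, and call it essential for whatever disappears. But rescue only shows that the fragment suffices while the motif is intact. A trimmed enhancer can pass that check and still make a motif look necessary for something that a longer fragment supports without it.

In *Lotus japonicus nin-2* hairy roots, for example, nodules still form after the *NIN* promoter motif PACE is mutated if the enhancer fragment is 5 kb long. With 1 kb they appear to be lost, though that loss has been pictured rather than tallied as total nodules. The short piece may be barely strong enough, or the flanks may contain something that substitutes for PACE. Whether other genes or stable transformants behave this way is unknown, so test yours directly.

1. Clone a second enhancer fragment with a few kilobases of native flank around the same core. This addition matters most.
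2. Make four constructs: short with the motif intact, short with it mutated, long with it intact, and long with it mutated. Keep the vector, coding sequence and motif mutation the same.
3. Transform the null mutant with all four in one batch, alongside an empty vector, so that batch differences cannot pass for a length effect.
4. Check that both intact constructs rescue.
5. Count petals and score seed set separately across independent transformants. One process may depend on fragment length while the other does not.
6. For each process, compare the mutated construct with the intact one of the same length.

If both lengths give the same answer, your 900-bp fragment is adequate for that comparison, but confirm any requirement by editing the native locus. If a process fails only with the short mutated construct, continue with the long fragment and do not call the motif essential for that process.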